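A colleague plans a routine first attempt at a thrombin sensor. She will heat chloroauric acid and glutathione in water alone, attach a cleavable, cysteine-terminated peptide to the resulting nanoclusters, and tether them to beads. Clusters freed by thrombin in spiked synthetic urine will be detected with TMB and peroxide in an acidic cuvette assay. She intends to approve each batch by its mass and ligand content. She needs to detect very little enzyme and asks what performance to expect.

She should expect much less signal than these reagents can deliver. Her growth mixture will be at about pH 2, and gold-glutathione clusters made there oxidise TMB roughly 30 times more slowly than those made at pH 10. The cause is not established. Her batch checks will miss the shortfall, since both products have similar mass and ligand content.

I recommend the following procedure, in which the base is the one essential addition.

1. For each 1 mL batch, mix 100 µL of 20 mM HAuCl₄ with 736 µL of water and 150 µL of 20 mM glutathione. Add 14 µL of 1 M NaOH before any heating, so that growth takes place at pH 10.
2. Heat for 24 hours at 70 °C and 500 rpm. Stay with glutathione in water. Borohydride and ethanol routes give less active clusters, although that ranking has not been established at pH 10.
3. Add 25 µL of the 20 mM cysteine-terminated peptide to 1 mL of crude clusters, and heat the same way for 12 more hours. This is one workable way to attach it.
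4. Exchange into Dulbecco's phosphate-buffered saline three times on 10 kDa filters, spinning at 5,000 × g for 15 minutes each time. Pass the product through a 0.22 µm filter.
5. Load and wash the beads, incubate them with sample, and collect the released clusters. Include a sample without thrombin to measure background release.
6. Develop with TMB at pH 3 with 1 M H₂O₂, and read at 652 nm. Clusters from either synthesis lose activity at neutral pH, so check that the sample does not neutralise the assay buffer.

The advantage survives in synthetic urine, but she should not count on the full 30-fold in a finished sensor. For thrombin, the signal gain can be nearer sixfold, and the attachment route may contribute to that. This is still well worth one pipetting step, so she should grow at pH 10 and keep her acidic readout.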